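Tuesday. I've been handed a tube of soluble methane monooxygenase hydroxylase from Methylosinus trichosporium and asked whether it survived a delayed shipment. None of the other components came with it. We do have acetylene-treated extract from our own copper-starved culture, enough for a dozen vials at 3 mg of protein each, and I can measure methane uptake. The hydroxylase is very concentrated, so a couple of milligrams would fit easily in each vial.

Wait, all the reductase and coupling protein will come from that extract. Piling in hydroxylase could slow the reaction, probably by spreading scarce partners across incomplete complexes, and I'd wrongly blame the courier. I'll start at 0.1 mg per mg of extract protein, which is 0.3 mg, and also run 0, 0.075, 0.15 and 0.6 mg with the extract held constant. That ratio is borrowed from isoprene monooxygenase, where 2.5 times as much can be too much, so my own curve must decide. If uptake doesn't return, I'll go lower first.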